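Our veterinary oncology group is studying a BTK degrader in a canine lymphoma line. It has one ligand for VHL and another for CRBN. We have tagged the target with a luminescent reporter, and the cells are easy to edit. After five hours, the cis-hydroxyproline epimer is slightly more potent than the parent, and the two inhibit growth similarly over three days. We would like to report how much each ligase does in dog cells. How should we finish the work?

Test the unchanged parent in matched wild-type, VHL-knockout and CRBN-knockout versions of your line. Inverting a stereocenter can raise intracellular exposure, letting the epimer outperform the parent through CRBN even when VHL does much of the parent's work. Your present curves leave the question open, and growth cannot settle it because BTK inhibition may also slow the cells.

1. Make the knockouts, preferably with several clones, since clonal differences can exaggerate shifts. If editing fails, pretreat with 20 µM VH298 or pomalidomide, and verify each blockade in dog cells with a corresponding single-ligase degrader.

2. Record parent time courses across doses in each background. Fit the fraction remaining to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss and λ is the rate constant. Plot λ against concentration to find its plateau, λmax, omitting high doses where degradation weakens.

3. Compare the backgrounds. If the two knockout plateaus add up to the wild-type plateau, the ligases appear additive, and the CRBN-knockout rate divided by the wild-type rate approximates VHL's share. If losing VHL affects neither potency nor rate, it offers no detectable benefit in this line.

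4. Run parent and epimer side by side in the VHL knockout. Both depend on CRBN there, so a stronger epimer has an advantage unrelated to VHL.

5. Measure CRBN tracer displacement by NanoBRET in live and lysed cells, and calculate R = IC50(live)/IC50(lysed). Matching lysed values with a lower epimer R suggest greater availability inside cells. Read before and after five hours, because the gap can grow.

6. Confirm that the epimer is inactive without CRBN, the N-methyl glutarimide analog is inactive without VHL, and the doubly disabled analog is inactive everywhere.

Evidence for the exposure effect is limited and indirect, so let steps 4 and 5 establish its direction and size for your compounds.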